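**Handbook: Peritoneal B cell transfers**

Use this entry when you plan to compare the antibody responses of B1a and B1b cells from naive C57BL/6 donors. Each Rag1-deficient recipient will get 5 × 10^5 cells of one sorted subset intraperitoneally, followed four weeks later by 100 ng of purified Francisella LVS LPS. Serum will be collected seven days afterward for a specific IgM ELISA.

1. Lavage every recipient's peritoneum at the final bleed. B1a recipients can acquire a B1b population despite a clean sort, and results vary among laboratories, so check yours.
2. Split B1 cells by CD5 against an isotype control, to distinguish the subsets.
3. Multiply live lavage cells by each subset's fraction of live cells, since total B cell counts hide mixing.
4. Compare groups directly if they still match their inputs.
5. Otherwise, report IgM by population transferred, because neither equal titers nor endpoint counts identify which subset made it.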